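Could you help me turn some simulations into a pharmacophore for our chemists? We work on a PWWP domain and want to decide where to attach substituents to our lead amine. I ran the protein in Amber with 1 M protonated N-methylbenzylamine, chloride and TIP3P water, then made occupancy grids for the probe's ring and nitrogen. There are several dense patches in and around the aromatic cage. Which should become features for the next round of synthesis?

Before choosing any patch, check whether your probes stack, and rerun with a ring-centre repulsion if they do. Even charged aromatics can aggregate near 1 M, distorting your grids and leaving the cage underexplored. Look for persistent clusters and a large 3.5–6 Å peak in the radial distribution of ring centres.

To build the repulsion, hold a neutral dummy atom at each centre. Assign dummy pairs a Lennard-Jones ε of 0.0001 kcal/mol and Rmin of 12 Å, writing 6 Å in Amber's Rmin/2 field. Use ParmEd's changeLJPair to switch off its interactions with every other type, so that it cannot repel protein or solvent.

Experience with these values is narrow, so make sure your new curve loses the peak and approaches one. Rebuild the grids from frames after mixing, and compare them with a separate pyrimidine simulation. Take features from open cage conformations that reproduce known ligand poses to better than 2 Å on docking.

Don't reject a neighbouring ring site merely because two probes never occupy both together. The added repulsion can cause that.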